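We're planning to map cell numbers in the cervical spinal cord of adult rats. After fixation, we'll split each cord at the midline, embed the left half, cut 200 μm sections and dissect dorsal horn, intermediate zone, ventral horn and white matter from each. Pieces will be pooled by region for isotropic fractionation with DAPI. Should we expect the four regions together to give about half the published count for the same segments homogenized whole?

Your figure and the published one will have had very different amounts of handling. Material that is divided up and moved bit by bit has many chances to dwindle, and the combined loss may be large although no single step looks wasteful.

Four regions sounds modest, but you will cut and transfer four slivers from every section. I would therefore suspect a result below half, which you might misread as a difference between your rats and theirs. In mouse cortex, sectioning and microdissection before fractionation can lower the sum by 25-30%, with no washing and nothing visibly left behind. Accumulated small losses are the probable cause. I can't give you a figure for cord, and wouldn't apply the cortical correction of about 1.4 to it.

The right halves can settle this. Leave each unsectioned, trim it to exactly the same segments, include the white matter as you do on the left, and count it whole. Take care over the midline, because an uneven split will distort the comparison. Divide each intact count by that rat's four-region sum. Ratios consistently above 1 would indicate loss, in which case multiply each rat's regions by its own ratio before averaging, and report both raw and corrected values.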